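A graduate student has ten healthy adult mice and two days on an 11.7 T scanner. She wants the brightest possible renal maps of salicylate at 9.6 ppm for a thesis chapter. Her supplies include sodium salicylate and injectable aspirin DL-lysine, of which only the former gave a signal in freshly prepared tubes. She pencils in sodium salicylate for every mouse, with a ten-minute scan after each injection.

She should give half the mice aspirin DL-lysine, give the rest equimolar sodium salicylate, and lengthen the scans.

Question 1. Why spend animals on a compound that showed nothing?

Her tubes lacked the esterases that release salicylate from aspirin within minutes. In the body, activation causes little delay, and aspirin appears to be delivered better. Its kidney signal can rise more steeply and end up about threefold higher, so her original plan could forfeit most of the available contrast.

Question 2. How should she make the comparison?

After checking tolerability, she should collect a field map, unsaturated references (M0) and baselines, then inject 100 µL of freshly dissolved 300 mM agent intravenously. She should image at ±9.6 ppm for 60–70 minutes with 3-second, 6 µT saturation, since neither agent peaks until 30–40 minutes. Contrast is the increase over baseline in 1 − Mz/M0, where Mz is the signal saturated at +9.6 ppm.

Question 3. How far can she trust the expected gain?

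It is approximate and has little evidence behind it. Her own curves will test it, while T1 correction and a lysine-only control would help exclude other causes.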